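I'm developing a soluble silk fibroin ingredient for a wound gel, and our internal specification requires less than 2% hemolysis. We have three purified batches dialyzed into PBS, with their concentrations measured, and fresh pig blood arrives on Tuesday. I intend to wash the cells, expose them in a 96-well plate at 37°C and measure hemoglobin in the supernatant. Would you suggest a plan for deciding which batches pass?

With a limit that tight, your choice of zero can decide the verdict. Cells in bare PBS may lyse during incubation, whereas dissolved protein can shield them. If that difference amounts to just 2% of full lysis, a PBS blank could hide your entire allowance.

Build Tuesday's run around bovine serum albumin (BSA) controls made in the same PBS. Match each fibroin dose by mass, and by approximate molarity if you have a useful size estimate. Put the batches, BSA, PBS alone and detergent-lysed cells on one plate, sampling supernatants before and after incubation.

Judge each batch by this calculation, where A is the final absorbance:

Hemolysis (%) = 100 × (A_fibroin − A_BSA) / (A_detergent − A_BSA).

Record PBS alongside it, because there is no established correction that replaces measuring the gap yourself. Should BSA wells rise markedly from their starting value, try fresher cells or a shorter exposure. Before attributing a narrow failure to lytic activity, test several doses and a second inert protein. Fibroin may just stabilize cells less effectively than albumin.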